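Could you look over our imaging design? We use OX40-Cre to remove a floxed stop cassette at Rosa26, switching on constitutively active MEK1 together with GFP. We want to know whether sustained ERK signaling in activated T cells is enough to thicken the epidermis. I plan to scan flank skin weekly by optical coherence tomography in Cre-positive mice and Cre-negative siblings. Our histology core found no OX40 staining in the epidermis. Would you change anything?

Scan Cre-negative hosts that have received marrow from these mice. OX40-Cre removes floxed sequences across much of the normal epidermis and hair follicles, so your intact animals probably express active MEK1 in keratinocytes. That could thicken skin directly, and siblings without Cre would not reveal which cells were responsible. Negative OX40 staining offers no reassurance, because recombination is permanent and can be present where the protein is undetectable.

Irradiate congenically marked recipients and give them Cre-positive marrow with or without the MEK1 allele. Verify engraftment after eight to twelve weeks, then compare their scans. Alongside them, put wild-type marrow into MEK1-expressing and control hosts. Thickening that tracks the recipient points to skin. Thickening that tracks the graft supports your idea, and purified T cell transfer can then exclude other blood lineages.

The extent of epidermal recombination has not been quantified and may vary between alleles, so examine GFP in sections of healthy skin. If tail PCR shows an excised cassette, test sorted B cells before concluding that the excision was inherited.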